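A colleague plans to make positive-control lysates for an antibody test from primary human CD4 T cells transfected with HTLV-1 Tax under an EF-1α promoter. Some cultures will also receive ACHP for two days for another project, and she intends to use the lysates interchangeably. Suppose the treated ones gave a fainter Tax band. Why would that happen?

In transfected Jurkat cells, NF-κB activity stabilizes Tax, and blocking it lowers the protein even with an NF-κB-independent promoter. Decay speeds up, although its share of the loss is unknown, and slower synthesis may contribute.

Primary cells need their own check, particularly as laboratories report different outcomes. She should blot treated and vehicle cultures in the linear range with a loading control, which will reveal a drop but not its cause. If Tax falls, the other project should try comparing gene induction at equal Tax protein before crediting NF-κB. For the antibody test, she should use untreated lysates.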